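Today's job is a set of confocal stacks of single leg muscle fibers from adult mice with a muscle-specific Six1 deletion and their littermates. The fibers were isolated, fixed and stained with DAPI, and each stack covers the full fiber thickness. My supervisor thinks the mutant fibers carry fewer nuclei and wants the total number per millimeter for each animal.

A low count in a Six1 mutant makes me ask what produces the signal. Removing a transcription factor can reduce the protein used to recognize a cell. With an antibody against something like PAX7, surviving cells could then go unseen despite strong littermate staining, and I would have to establish detection in the mutant first.

These nuclei are labeled with DAPI, however. It binds DNA, so their visibility does not depend on the expression of any SIX1 target. A mutant nucleus will be as easy to find as a control nucleus. Cold acetone or a comparison of retrieval methods would add nothing, and the existing images will do.

I will code the filenames, count nuclei through each stack with the same rules, and divide by the fiber length in millimeters. I will leave out torn or hypercontracted segments, average the fibers from each mouse, and compare the mice by genotype. If mutants come out lower, I will take that at face value as fewer nuclei per millimeter.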